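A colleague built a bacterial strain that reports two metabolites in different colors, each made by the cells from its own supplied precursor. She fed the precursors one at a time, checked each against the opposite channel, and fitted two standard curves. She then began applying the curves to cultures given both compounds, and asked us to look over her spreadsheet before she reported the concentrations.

Those concentrations could be wrong, because the spreadsheet assumes that each curve still holds when the other compound is present. A substrate can be silent alone, have no route to the ligand, and still boost the response to the real precursor. Quinate does this to the benzoate-driven muconate signal in Corynebacterium glutamicum ΔcatB, even at 0.1 mM. Evidence beyond that pairing is lacking, so her strain needs its own test.

She should grow four sets of biological replicates side by side: unfed, precursor A only, compound B only, and A with B. The doses must leave the sensors unsaturated. For A's channel, she should divide the rise that A causes with B present by its rise without B: E = (F_AB − F_B)/(F_A − F_none). The other channel needs the same calculation with the roles swapped.

If E reliably departs from 1, she should delete any enzyme linking the pathways, retest and recalibrate. For quinate, removing QsuB, which feeds the protocatechuate branch, ends the boost. Any concentrations she reports should be confirmed by HPLC.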